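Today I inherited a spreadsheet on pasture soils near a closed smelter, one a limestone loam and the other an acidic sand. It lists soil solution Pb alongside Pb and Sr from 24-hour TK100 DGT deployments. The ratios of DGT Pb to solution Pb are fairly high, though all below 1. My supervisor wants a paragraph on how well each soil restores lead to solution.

Writing "both resupply well" would credit the soils with Pb that the sampler may have freed. TK100 sheds protons, the likely reason its ratios can run about three to ten times above Chelex. Staying below 1 proves nothing. The weakly buffered sand worries me most, although limestone guarantees no protection. I will repeat the deployments with both resins under matched conditions and judge resupply from R = cDGT/csolution for Chelex. Until then these numbers are upper limits, with no blanket correction. TK100 stays in use for Sr and isotope ratios.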